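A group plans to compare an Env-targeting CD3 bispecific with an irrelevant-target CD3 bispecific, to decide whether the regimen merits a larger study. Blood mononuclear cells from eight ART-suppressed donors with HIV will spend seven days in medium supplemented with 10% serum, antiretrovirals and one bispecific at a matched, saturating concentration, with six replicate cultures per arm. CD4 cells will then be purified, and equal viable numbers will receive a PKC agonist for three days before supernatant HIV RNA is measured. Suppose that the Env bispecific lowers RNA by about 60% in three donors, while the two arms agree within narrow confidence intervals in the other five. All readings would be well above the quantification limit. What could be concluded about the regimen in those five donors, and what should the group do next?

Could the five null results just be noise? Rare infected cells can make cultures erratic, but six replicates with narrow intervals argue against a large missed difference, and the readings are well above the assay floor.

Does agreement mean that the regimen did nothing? That depends on whether anything could have hidden Env-directed killing. During the first week, the cells receive only serum, antiretrovirals and a bispecific, and the control matches CD3 binding. The PKC agonist arrives afterwards, equally in both arms, so it cannot have removed targets beforehand. Plenty of inducible RNA remains in the controls, leaving room for a fall, and the three responders show that the assay can register one.

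I would therefore conclude, with good confidence, that this regimen did not appreciably reduce inducible HIV RNA in those five donors.

Why might they differ? Their infected cells may display too little Env without stimulation, their Env may bind the bispecific poorly, or their effector cells may be weak. These results cannot separate those explanations.

What should the group do next? I would report all eight donors, as three with reductions of about 60% and five without an appreciable response. The comparison needs no repeating. I would then compare Env expression, bispecific binding and killing of Env-positive targets between responders and nonresponders, to learn whom a larger study should enrol. Eight donors give only a rough response rate.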